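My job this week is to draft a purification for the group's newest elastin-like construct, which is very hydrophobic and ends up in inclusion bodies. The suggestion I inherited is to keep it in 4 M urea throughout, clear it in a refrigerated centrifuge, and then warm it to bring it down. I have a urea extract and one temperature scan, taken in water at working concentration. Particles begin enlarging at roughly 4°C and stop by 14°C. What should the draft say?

The urea is presumably there because everyone expects the protein to pellet in cold water. But the scan puts 4°C at the beginning of aggregation, where the bulk should still be recoverable. Meanwhile, 4 M urea could keep it dissolved even at 50°C, defeating the collection step.

The better thing to adjust is time in the centrifuge. Something like a third may disappear over 30 minutes, and only about half as much over 2 minutes. Evidence beyond one construct is lacking, so I will verify that.

My draft will remove the urea by salting out, trying 0.4 M ammonium sulfate, and resuspend each gram in 7.5 ml of cold water. Small samples will get 2–30 minutes at 4°C and 17,000 g, with a temperature reading afterward. Densitometry, adjusted for volumes and dilutions, will give me loss as pelleted product over total product. I will specify 2 minutes unless contaminants need longer. The supernatant then gets 30 minutes at room temperature and a 20-minute spin at 25°C, and I will check that pellet's purity.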